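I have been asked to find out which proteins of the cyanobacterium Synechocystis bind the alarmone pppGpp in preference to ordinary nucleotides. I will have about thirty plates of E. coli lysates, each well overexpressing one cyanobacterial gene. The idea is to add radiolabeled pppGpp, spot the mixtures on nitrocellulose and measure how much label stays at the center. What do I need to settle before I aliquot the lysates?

I need enough for two full passes, one plain and one with 100 µM unlabeled GTP. A real target can narrowly miss without competitor yet rank near the top with it, while many other hits disappear. Testing only plain hits would lose it. That gain is known for just one protein, Bacillus anthracis PurR, and could reflect lower background or run-to-run variation, so it may not recur here. I'll score fraction bound as Z = (well − plate mean)/plate SD, take anything above 2.5 in either pass, and confirm binding with purified protein.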